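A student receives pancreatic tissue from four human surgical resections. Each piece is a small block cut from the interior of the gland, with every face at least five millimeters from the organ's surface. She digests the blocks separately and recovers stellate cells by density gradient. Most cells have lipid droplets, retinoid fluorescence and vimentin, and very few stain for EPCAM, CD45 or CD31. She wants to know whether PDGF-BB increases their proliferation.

**Question 1. When can results like these conceal a large second population, and does that apply here?**

They can do so when the digest includes the covering of the pancreas, as it does when a whole mouse organ is minced. Mesothelial cells from that layer can travel with stellate cells through the gradient and remain undetected by the conventional markers. Mesothelium lies on the surface, however, and these blocks came entirely from the interior. The source of the contamination never entered her digest, so she can read her stains in the ordinary way, as showing cultures enriched for stellate cells.

**Question 2. What preparation do the cells need before the assay?**

They need only the usual care. She should record the marker percentages for each donor, confirm viability, test for mycoplasma, and use all four cultures at the same early passage. She should also note their alpha-smooth muscle actin staining, because growth on plastic activates stellate cells and can alter their response to PDGF. An additional sort to remove mesothelium would cost cells and might activate them further. The SCA1 selection used for that purpose in mice has no direct human counterpart in any case.

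**Question 3. How should she measure and interpret the response?**

She should first seed equal numbers of cells in replicate wells, let them attach, and rest them overnight in low serum. Next, she should give each donor's cells either PDGF-BB or vehicle for about 24 hours, adding EdU for the same final interval in every well. After fixation, EdU detection and nuclear staining, she should divide EdU-positive nuclei by total nuclei, scoring without knowledge of treatment. Finally, she should average the wells for each donor and condition and report the mean paired difference with its confidence interval. Her sample size is four donors. A consistent rise would support the conclusion that PDGF-BB stimulates proliferation in these stellate cultures.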